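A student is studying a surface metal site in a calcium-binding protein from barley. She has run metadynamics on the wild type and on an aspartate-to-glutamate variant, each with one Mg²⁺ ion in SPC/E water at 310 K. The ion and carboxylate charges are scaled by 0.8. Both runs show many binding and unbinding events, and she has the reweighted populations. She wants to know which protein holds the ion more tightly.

The ion is Mg²⁺ in both runs. A shared factor of 0.8 misleads when Mg²⁺ is compared with Ca²⁺, because it can underbind Ca²⁺ by about 3 kJ/mol at a carboxylate. That comparison needs each ion calibrated separately against acetate. Here no calcium is simulated, and 0.8 describes magnesium acceptably, so the ordinary derivation applies.

At equilibrium, the ion divides its time between bound and unbound states with probabilities Pb and Pu. When free, it explores a volume Vu, so the association constant is proportional to (Pb/Pu)Vu. Dividing by the standard volume, taking the logarithm and including activity coefficients gives

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

She should evaluate this for each protein with the same definition of the bound state, then subtract the wild-type value from the variant's. A negative difference means that the variant binds more tightly, provided it exceeds the uncertainty and survives a modest change of cutoff. Her charges can stay as they are.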